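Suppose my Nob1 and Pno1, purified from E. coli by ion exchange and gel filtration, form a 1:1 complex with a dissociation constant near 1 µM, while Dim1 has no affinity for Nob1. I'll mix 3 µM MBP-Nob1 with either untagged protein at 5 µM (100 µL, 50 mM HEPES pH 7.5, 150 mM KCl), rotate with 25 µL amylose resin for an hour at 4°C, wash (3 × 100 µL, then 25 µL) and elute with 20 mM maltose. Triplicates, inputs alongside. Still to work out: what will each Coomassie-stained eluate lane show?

With 3 µM bait, 5 µM Pno1 and a Kd of 1 µM, the binding quadratic gives about 2.2 µM complex. That is roughly 220 pmol Pno1 on 300 pmol MBP-Nob1. Some will dissociate in each wash, but the volumes are small and the bait is concentrated enough to recapture it. Even retaining a quarter leaves roughly 1.5 µg, easily visible with Coomassie.

Could either prey stick to MBP or the resin instead? It would have to survive four washes and then elute with maltose in stainable amounts. That is unlikely for soluble, gel-filtered proteins in 150 mM KCl, and nothing here suggests affinity for either surface. Unbound protein will be diluted roughly a few hundredfold by washing, leaving a trace at most.

In all three replicates, the Pno1 eluate should show a strong MBP-Nob1 band and a clear but substoichiometric Pno1 band. The Dim1 eluate should show essentially MBP-Nob1 alone, with Dim1 evident only in its input lane.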